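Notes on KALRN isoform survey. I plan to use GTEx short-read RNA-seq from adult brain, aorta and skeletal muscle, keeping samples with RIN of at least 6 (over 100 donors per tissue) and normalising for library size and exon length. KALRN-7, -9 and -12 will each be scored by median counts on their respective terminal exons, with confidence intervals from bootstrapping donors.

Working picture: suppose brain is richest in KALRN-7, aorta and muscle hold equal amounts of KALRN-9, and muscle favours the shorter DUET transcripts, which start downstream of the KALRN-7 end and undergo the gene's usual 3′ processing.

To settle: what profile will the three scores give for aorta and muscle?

Let's draw the gene from left to right and mark three ends: KALRN-7, then -9, then -12. A terminal exon tells us where a transcript finished, but not where it began. Now we add the DUET start, downstream of the first end. With the usual 3′ processing, DUET can finish at either remaining end, so its reads enter both the -9 and -12 scores.

Is that enough to matter? Suppose, for illustration, both tissues hold 10 units of real KALRN-9, and muscle adds 40 units of DUET. If just a quarter uses the -9 end, we score 20 against 10. Since muscle favours DUET, a substantial distortion is likely. Normalisation cannot remove it, and bootstrapping will simply put tight intervals around it.

We should therefore expect muscle to score higher than aorta for KALRN-9 despite equal true amounts, and to have an inflated KALRN-12 score too. KALRN-7 is unaffected and should be lower in both than in brain. We should label the scores as 3′-end usage, then check DUET's unique first exon and coverage on either side of its start. Assigning starts to ends requires long reads or long-range isoform-specific RT-PCR.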